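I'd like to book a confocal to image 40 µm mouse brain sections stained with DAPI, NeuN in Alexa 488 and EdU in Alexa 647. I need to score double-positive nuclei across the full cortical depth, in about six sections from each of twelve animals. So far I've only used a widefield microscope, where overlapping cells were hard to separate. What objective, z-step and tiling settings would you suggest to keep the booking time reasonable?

I'd use a 20x objective (NA 0.75 to 0.8) with 1.5 to 2 µm steps, imaging one cortical strip per section.

1. Scan at 1024 × 1024, about 0.6 µm per pixel, with a 1 Airy unit pinhole, bidirectional scanning and no averaging.
2. Tile from pia to white matter with 10% overlap, usually three tiles.
3. Take a consistent 15 to 20 µm stack below the cut surface, after checking that NeuN penetrates that far.
4. Acquire DAPI and 647 together and 488 separately, keeping settings constant across animals.

Expect around five minutes per section, or eight to ten hours overall with setup. Book a one-hour pilot first. If crowded nuclei still merge, use 40x oil with 1 µm steps, or a spinning disk if speed is the problem.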